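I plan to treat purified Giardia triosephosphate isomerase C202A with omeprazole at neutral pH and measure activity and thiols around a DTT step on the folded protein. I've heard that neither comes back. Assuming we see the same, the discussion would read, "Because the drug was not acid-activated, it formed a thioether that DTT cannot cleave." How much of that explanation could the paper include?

Your sentence turns two possibilities into facts. The adduct probably isn't a disulfide, but a thioether at carbon 2 of the benzimidazole is only one candidate, and reducing folded protein cannot exclude a buried disulfide. Likewise, acid-activated drug does form disulfides with this enzyme, which makes the missing acid step a possible cause without establishing it.

The observation itself can be stated firmly, provided you have matched drug-free controls and readings from just before DTT addition.

Two additions would sharpen the discussion. Repeat the reduction in denaturant, where returning thiols would suggest burial and persistently blocked thiols would support a different, still unidentified bond. Also compare acid-activated and unacidified drug at the same final pH, which will settle whether activation matters.

For the plan as it stands, if the results are as expected, write: "DTT halted inactivation but restored neither activity nor free thiols. The adduct is probably not a disulfide and might be a thioether, although an inaccessible disulfide is not excluded."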